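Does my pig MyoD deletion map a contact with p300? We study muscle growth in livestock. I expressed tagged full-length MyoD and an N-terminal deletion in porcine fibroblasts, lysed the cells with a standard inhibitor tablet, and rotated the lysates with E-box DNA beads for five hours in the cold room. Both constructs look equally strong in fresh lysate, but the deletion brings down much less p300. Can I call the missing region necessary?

Not yet. A truncation can be selectively degraded during cold binding, mimicking weak recruitment, and ordinary tablets inhibit the proteasome poorly. Repeat with fresh MG-132 at 20 µg/mL, alongside the tablet, in every lysate and binding buffer. That dose rests on thin evidence from truncated Oct4, so test it against DMSO alone. Blot whole reactions, beads included, before and after binding. Both constructs and p300 should persist. Also confirm that your E-box arrangement supports recruitment, and divide bound p300 by its own input, since each construct may change how much is available.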